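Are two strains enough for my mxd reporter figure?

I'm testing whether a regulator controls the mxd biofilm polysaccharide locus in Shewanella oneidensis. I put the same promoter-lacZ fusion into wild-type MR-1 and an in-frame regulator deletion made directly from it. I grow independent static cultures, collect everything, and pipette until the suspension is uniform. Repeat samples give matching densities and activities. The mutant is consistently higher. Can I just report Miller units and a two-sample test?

Yes, that design answers your question.

The time to worry about a two-strain comparison is when both strains have had a matrix synthesis gene knocked out to make them easier to handle. A broken pathway can alter how its promoter responds to a regulator, sometimes creating an effect that normal cells barely show. In that case you would test the regulator with and without the matrix gene and trust the matrix-producing pair.

You made your mutant straight from wild type, so the pathway is complete in both strains. Your matching samples also indicate that pipetting deals adequately with aggregates. There is no reason to construct anything else.

For each culture, take 1000 × (A420 − 1.75 × A550) and divide by the product of OD600, reaction time in minutes and assayed volume in milliliters. Run Welch's t-test on the logarithms, counting independent cultures as your replicates. Plot the individual values, and state both the fold increase and the gap in Miller units.

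If the increase holds up, conclude that the regulator lowers mxd promoter activity in these static cultures. Showing that it acts directly would take separate evidence.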